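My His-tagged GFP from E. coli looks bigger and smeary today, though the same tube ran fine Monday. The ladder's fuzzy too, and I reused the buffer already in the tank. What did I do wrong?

The reused running buffer is the likely culprit, since its pH and ion balance drift with use. A fuzzy ladder points to the run, so your GFP is probably fine.

1. Rinse the tank and fill both chambers with fresh 1x SDS running buffer that matches your gel. Check that the inner chamber doesn't leak.
2. Prepare an aliquot exactly as on Monday, since unheated GFP can stay folded and migrate differently.
3. Run it beside the ladder on a new gel at about 120 V to limit heating.

If both are still fuzzy, suspect old or poorly polymerised gels and try another batch. If only GFP smears, use fresh sample buffer with reducing agent and heat at 95°C for five minutes. In future, reuse buffer only in the outer chamber.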